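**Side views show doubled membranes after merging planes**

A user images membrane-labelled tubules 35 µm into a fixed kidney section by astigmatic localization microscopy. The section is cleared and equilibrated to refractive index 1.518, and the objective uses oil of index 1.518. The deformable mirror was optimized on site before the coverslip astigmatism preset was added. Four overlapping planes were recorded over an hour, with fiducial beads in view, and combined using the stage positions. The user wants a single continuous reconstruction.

**Assessment.** Planes can fail to join at depth when the sample and immersion indices differ, even slightly. Higher-order spherical aberration then survives correction, rounds the spots and compresses z. That situation calls for more astigmatism at greater depth, with amplitudes found by simulation.

Here, both indices are 1.518. The mismatch path error is W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where d is depth, ρ is normalized pupil radius, and ns and ni are the sample and oil indices. With equal indices, it is zero at every depth. Keep the preset and the coverslip calibration. Since the planes were combined from stage positions alone over an hour, drift is the first thing to address.

**Action.**

1. Load the usual coverslip curve of the width difference, wx − wy, against z, recorded with the same preset and emission channel.
2. Fit the spots, reject overlapping or poorly fitted ones, and assign z within the calibrated range.
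3. Track the fiducials in x, y and z, smooth their trajectories, and subtract the drift from the localizations. Keep the commanded stage steps separate from the drift estimate.
4. Offset each plane by its stage position. Matched indices need no focal-shift scaling.
5. Align any remaining offsets using beads or structures shared by neighbouring planes, and merge.
6. Inspect side views. Each membrane should now appear once and continue through the overlaps.

**If doubling remains.** Check that the stage offsets have the right sign and units, and that the section is firmly attached. Move the stage through known steps and confirm that a bead's fitted height follows. As in any routine session, spots should lengthen in perpendicular directions above and below focus.

**For the next acquisition.** Let the stage settle thermally, engage the focus lock if one is available, optimize the mirror for local aberrations, and add the same preset as before.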